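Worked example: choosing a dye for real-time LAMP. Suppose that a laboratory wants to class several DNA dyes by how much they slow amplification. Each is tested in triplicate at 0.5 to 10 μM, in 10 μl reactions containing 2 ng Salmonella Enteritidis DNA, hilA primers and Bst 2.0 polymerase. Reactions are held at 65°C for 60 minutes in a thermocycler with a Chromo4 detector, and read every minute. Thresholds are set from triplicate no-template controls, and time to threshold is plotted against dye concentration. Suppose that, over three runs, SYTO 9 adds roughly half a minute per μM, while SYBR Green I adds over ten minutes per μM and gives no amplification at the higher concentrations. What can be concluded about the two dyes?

Threshold timing comes from real-time PCR, where it relies on fluorescence tracking the accumulation of double-stranded DNA. LAMP makes abundant double-stranded product, and both dyes suit the detector's green channel, so that requirement is met. However, brightness and background also vary with dye concentration and can shift the crossing time without changing amplification. Because LAMP curves rise steeply, such shifts should amount to a few minutes at most. They could affect SYTO 9's small slope, but cannot plausibly explain delays of tens of minutes with SYBR Green I.

The missing signal at high SYBR Green I concentrations might also reflect quenching. Yet the progressive delay already predicts this loss: at over ten minutes per μM, a few μM pushes amplification beyond the 60-minute run. Inhibition is the simpler explanation, and fits tight dye binding hindering primer annealing and strand displacement.

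Under these conditions, SYBR Green I is strongly inhibitory and SYTO 9 only weakly so, with roughly a twentyfold or greater difference in delay per μM. SYTO 9 adds only about five minutes across the tested range and is the better choice for real-time use, at the lowest concentration that gives a clear signal.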